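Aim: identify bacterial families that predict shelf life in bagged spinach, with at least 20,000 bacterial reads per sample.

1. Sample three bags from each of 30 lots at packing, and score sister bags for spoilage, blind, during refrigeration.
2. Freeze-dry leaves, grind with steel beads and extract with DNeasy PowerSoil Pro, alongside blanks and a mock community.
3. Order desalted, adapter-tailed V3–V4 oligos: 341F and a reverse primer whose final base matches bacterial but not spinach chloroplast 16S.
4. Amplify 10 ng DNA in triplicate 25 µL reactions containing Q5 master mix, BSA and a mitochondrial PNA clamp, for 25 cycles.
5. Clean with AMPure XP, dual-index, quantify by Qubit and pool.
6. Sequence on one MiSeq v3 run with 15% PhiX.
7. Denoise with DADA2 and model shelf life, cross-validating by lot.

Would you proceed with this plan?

Let's start with the read budget. A MiSeq v3 run gives roughly 20 million read pairs, so after PhiX, filtering and controls, our 90 samples get perhaps 150,000 each. To reach 20,000 bacterial reads, we need about 13% of each library to be bacterial. Capacity is adequate if host sequences are well suppressed.

Now we compare templates. Grinding whole leaves releases abundant chloroplast DNA. If it makes up a tenth of our 10 ng, we have roughly ten million plastid 16S copies per reaction. Leaves carrying one to ten million bacteria per gram might contribute only hundreds to thousands of bacterial copies. We therefore need discrimination of around a thousandfold or better. The PNA clamp addresses mitochondria, leaving chloroplast exclusion resting on one terminal mismatch.

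That mismatch works only if it lasts long enough to stall extension. Q5 has a proofreading exonuclease that removes a mismatched final base much faster than the polymerase extends it, and ordinary desalted oligos have no protection against this. Once trimmed, the primer amplifies chloroplast DNA efficiently, though labs report mixed results on whether proofreading defeats the mismatch in this way. We could then get tens to hundreds of bacterial reads per sample, even though Qubit yields and a bacterial mock community look excellent. Filtering chloroplast sequences afterwards cannot restore that depth.

The other risks are smaller. PowerSoil cleanup and BSA should handle leaf inhibitors, blanks will reveal reagent contaminants, and paired 300-base reads leave enough overlap for a roughly 460-base amplicon.

I am fairly confident that, as written, we risk libraries overwhelmed by chloroplast reads, so I would proceed with two changes. First, we order the reverse primer with phosphorothioate bonds at its last three or four 3′ linkages, so the discriminating base resists removal. Second, we sequence a few real spinach extracts before committing all the lots, checking for adequate yield and a bacterial fraction comfortably above 13%, because even a protected single mismatch may leak against such a large excess.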